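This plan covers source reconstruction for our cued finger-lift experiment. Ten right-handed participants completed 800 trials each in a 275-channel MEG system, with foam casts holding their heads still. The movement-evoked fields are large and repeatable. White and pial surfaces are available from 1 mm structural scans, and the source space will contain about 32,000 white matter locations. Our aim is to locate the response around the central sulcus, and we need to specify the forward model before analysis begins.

The primary model will use white-to-pial link vectors. We will decimate the white mesh by vertex removal and apply the retained indices and triangulation to the pial mesh, preserving the pairing. For paired positions w and p, the source will sit at w with direction (p − w)/‖p − w‖. Lead fields will then be recalculated.

The rationale is one of scale. Orientation changes below approximately 15° are hard to detect even at high SNR. Full-resolution and patch-averaged white normals lie only about 10° from decimated ones, so no benefit is anticipated from them. Link vectors lie about 25° away and do not assume that columns leave the white boundary perpendicularly.

Before inversion, we will verify the mean separation of consistently signed directions a and b using atan2(‖a × b‖, a · b). As the evidence base is small, every dataset will also be inverted with decimated normals. We will report free energy differences above 3 and below −3 separately, alongside random-effects family inference and peak displacements. Any advantage will be interpreted as better fit only.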